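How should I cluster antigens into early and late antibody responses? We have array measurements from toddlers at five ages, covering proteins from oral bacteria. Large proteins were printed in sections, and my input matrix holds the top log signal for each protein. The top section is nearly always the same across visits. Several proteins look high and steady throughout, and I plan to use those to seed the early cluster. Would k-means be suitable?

Check those steady proteins before clustering anything. One section may have plateaued or saturated early, hiding late responses in the others. It would win every visit, just as you describe, and k-means cannot recover what the maximum discarded. Correlate section pairs across ages within each child, average the correlations per protein, and plot the sections. Where a flat, dominant section overlies rising ones, rebuild that row as the mean log signal of all sections, dominant included, then cluster. How often this happens is poorly established, so some may really be early responses.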